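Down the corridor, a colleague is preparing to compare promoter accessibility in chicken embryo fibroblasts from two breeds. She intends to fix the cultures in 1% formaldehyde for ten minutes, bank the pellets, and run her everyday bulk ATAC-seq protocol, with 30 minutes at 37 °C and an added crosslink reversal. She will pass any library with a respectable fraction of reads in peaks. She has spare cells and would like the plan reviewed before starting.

ATAC-seq reads mark where Tn5 enters chromatin, and both fixation and temperature affect how strongly they concentrate at transcription start sites (TSSs). In lightly fixed human B cells, tagmenting at 55 °C raises TSS enrichment about 1.5-fold over 37 °C and yields more mitochondrial reads. Native nuclei lose enrichment at the higher temperature. Her protocol therefore carries over a setting suited to unfixed material, and her pass criterion would miss the cost, because fraction of reads in peaks (FRiP) barely changes with temperature in fixed nuclei.

For chicken fibroblasts, 55 °C is a starting point to check. She should split one fixed sample between 37 °C and 55 °C in replicate, tagment for 30 minutes, and reverse crosslinks identically. About 1 million reads per library is enough to compare TSS enrichment, mitochondrial fraction and FRiP, with FRiP calculated on a common peak set.

The result to look for is higher enrichment with steady FRiP and an affordable mitochondrial share. On seeing that, she should process both breeds at 55 °C.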